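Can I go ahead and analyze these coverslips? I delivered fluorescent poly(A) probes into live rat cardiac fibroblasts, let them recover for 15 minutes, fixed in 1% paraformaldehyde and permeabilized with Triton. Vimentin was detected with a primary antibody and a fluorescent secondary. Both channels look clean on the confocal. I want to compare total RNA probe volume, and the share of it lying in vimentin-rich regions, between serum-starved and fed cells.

A hasty verdict that paraformaldehyde has made you undercount would be wrong here, and would cost you a usable set of coverslips. That concern belongs to proximity ligation between live-hybridized probes and vimentin. In that assay, methanol followed by acetone gives more puncta, even though probe volume and ordinary vimentin staining are similar with either fixative.

You used a fluorescent secondary, so your measurements rest on just those two ordinary signals. There is no ligation readout to be suppressed. Keep your fixation and analyze as usual.

1. Collect stacks covering the whole depth of each cell. Scan the channels sequentially, avoid saturation, and use identical settings for starved and fed cultures.
2. Check bleed-through with singly labeled samples. Estimate background from cells without probe and cells without primary antibody, and check channel alignment with multicolor beads.
3. Outline each cell and its nucleus, ideally without knowing its treatment. Poly(A) signal can be strong in the nucleus, so keep the nuclear and cytoplasmic compartments separate.
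4. Subtract background and segment each channel, applying the same threshold rule to every image.
5. Calculate probe volume as the number of probe-positive voxels multiplied by the voxel volume.
6. Calculate the share as 100 times the cytoplasmic probe volume inside the vimentin mask, divided by the total cytoplasmic probe volume.
7. Record what fraction of the cytoplasm the vimentin mask fills. Starvation may change cell shape, and a network occupying more of the cell will overlap more RNA by chance.
8. Measure a few dozen cells per condition, repeat with independent cultures, and compare the conditions using cultures as your replicates.

Describe the result as colocalization at confocal resolution. It tells you whether RNA occupies vimentin-rich regions, which is what you asked, although it does not establish molecular contact.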